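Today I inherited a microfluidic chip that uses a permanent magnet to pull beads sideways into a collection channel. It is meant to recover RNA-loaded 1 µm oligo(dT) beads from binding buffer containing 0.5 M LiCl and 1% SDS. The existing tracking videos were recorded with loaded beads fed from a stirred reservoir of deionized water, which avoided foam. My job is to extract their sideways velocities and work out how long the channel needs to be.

The water in that reservoir matters most. Loaded beads can form roughly 3–6 µm agglomerates in it within minutes, stirred or not, whereas the salty SDS buffer keeps them near 1.1 µm, contrary to simple electrostatics. Agglomerates cross the channel faster, so these videos could lead me to build it too short.

I will record new tracks using freshly probe-sonicated beads in binding buffer. Since bead products may differ, I will size the feed at once and every five minutes, checking by microscopy. The slowest single beads will set the channel length.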